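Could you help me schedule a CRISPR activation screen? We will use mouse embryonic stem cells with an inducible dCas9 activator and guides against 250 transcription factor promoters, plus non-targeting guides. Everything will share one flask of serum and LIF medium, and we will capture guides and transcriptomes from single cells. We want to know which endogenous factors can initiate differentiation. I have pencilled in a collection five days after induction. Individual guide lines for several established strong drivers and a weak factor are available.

Most people would do as you propose and wait for clear differentiation. With inducible overexpression in these cells and this medium, however, waiting loses hits. Many potent factors shift the transcriptome within 24 hours, and some are barely detectable by day 3 or 5. Most of the library is still present, so the sample can look healthy while lacking some of the factors you most want. Activating endogenous genes could be slower or gentler, so let a small pilot set your date.

1. Plate two or three strong guide lines and the weak line separately in your screening medium, with and without inducer.

2. At 24 and 72 hours, count live cells and measure a few pluripotency and lineage markers. Compare each induced line with its uninduced partner, then compare the strong lines' growth response with the weak line's.

3. If markers have shifted at 24 hours and the strong lines have fallen behind at 72, collect the main sample on day 1. If either condition fails, retain a later main sample. This choice matters most, since no analysis can score cells that are gone.

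4. If you go early and also want slower responses, reserve a flask for a second collection. Around 72 hours is a sensible option.

5. Score each target by how far its cells' transcriptomes lie from those of non-targeting cells collected at the same time. Show the cell count beside every score, and individually retest early hits that later drop out.

6. If you need evidence of lasting change, induce individual hit lines for three days, wash out the inducer, and profile on day 7 with uninduced and continuously induced cultures.

Set up the pilot plates now, and hold off booking day 5 until you have their 72-hour counts.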